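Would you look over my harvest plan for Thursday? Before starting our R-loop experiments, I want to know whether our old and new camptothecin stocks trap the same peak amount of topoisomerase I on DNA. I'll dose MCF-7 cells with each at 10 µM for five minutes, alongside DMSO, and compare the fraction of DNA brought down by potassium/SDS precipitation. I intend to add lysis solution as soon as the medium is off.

Your timing is right. Instant lysis causes trouble when you follow such a pulse with DRIP, where it can hide hybrid gains and a 15-minute washout is called for. You are measuring enzyme trapped on DNA, and a washout would let it reseal the DNA and leave, making both stocks look weak.

Stagger the dosing so that every replicate gets exactly five minutes, match the DMSO concentration throughout, and keep the SDS solution beside you. Lyse each dish the moment you aspirate it, as planned.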